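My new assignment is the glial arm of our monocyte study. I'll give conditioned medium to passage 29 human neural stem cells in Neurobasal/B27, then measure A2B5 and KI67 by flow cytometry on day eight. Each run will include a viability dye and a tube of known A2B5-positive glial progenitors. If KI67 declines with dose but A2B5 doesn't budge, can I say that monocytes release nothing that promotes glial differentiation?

The obvious objection is a dead antibody, but the progenitor tube would expose that.

That tube only tests detection, though. I would be judging what a sample contains from the silence of a responder whose ability to respond is untested. Cells can lose one reaction through their growth conditions or long propagation and keep others, so even a tidy dose curve elsewhere is no assurance.

Here the tidy curve would be KI67, and the untested ability is turning on A2B5. Any error would be a false negative, and we'd close the glial arm over a property of my cultures.

There are two specific reasons to fear this. The A2B5 rise caused by monocyte medium can disappear at passages 20–30, and Neurobasal/B27 can mask it along with the neuronal response. Proliferation goes down regardless. Neither effect is explained or established beyond one line, but correcting only one could leave me just as blind.

So before interpreting anything, I'll repeat with a vial below passage 10 in KnockOut DMEM/F-12 plus 2% B27, keeping Neurobasal/B27 alongside. Both get the same batch at 5%, 12.5% and 25%, matched cell-free controls, and separate wells with a known glial inducer.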